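Whenever we prepare a molecule for measurement with something reactive, we risk measuring a molecule of our own making. Take the enzyme SOD1. Put its copper and zinc back, and it regains full activity, but its cysteines can be oxidized along the way. It may then refuse to aggregate, possibly because of that oxidation, and the metals get all the credit.

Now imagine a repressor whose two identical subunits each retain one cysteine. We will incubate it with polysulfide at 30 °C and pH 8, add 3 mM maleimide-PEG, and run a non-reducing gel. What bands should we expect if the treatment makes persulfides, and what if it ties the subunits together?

You might say shifted monomer for one and dimer for the other. But we are trusting the label, as we trusted the copper, to touch nothing else, and fragile bonds needn't oblige. The chemistry differs here, and you have to be told its outcome: the dimer can come apart during labeling, probably at a bridge of several sulfurs. So both possibilities can give PEGylated monomer that loses its PEG in DTT. Complete crosslinking could be scored as none.

That band tells you sulfur went in. To learn what the protein was beforehand, set aside an aliquot before adding the label, and run it in the next lane with no reductant and no boiling. Expect monomer there if you made free persulfides, and dimer if you tied the subunits together.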